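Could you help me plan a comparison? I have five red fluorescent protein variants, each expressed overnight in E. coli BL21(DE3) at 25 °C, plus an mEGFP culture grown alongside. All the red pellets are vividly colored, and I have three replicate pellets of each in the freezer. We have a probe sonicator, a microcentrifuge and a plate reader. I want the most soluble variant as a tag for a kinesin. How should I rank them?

Most people would sonicate, spin and measure the supernatant. However, bright proteins can be aggregated, and sonication can disperse aggregates into the supernatant, making them look soluble. Skip sonication. Add 4 mL of the mild detergent reagent B-PER per gram of cells, rock for 15 minutes at room temperature, and spin above 20,000 × g for 10 minutes. Resuspend each pellet to its supernatant's volume. Rank by background-subtracted fluorescence, supernatant/(supernatant + pellet), confirming that mEGFP extracts well. Labs report mixed results, so check by lysing a few split samples both ways.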